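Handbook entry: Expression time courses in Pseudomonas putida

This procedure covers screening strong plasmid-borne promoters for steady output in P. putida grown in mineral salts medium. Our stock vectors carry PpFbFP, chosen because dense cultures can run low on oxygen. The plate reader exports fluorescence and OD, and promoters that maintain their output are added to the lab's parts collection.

1. Before rejecting a promoter, clone it in front of iLOV and YFP in the same vector. In E. coli on minimal medium, abundant PpFbFP or EcFbFP can fade despite steady transcription, through degradation and perhaps flavin shortage. That evidence comes from one strain, so P. putida needs its own check.

2. Grow the constructs side by side with ample air and the intended carbon source. YFP requires oxygen, and the drift can depend on the substrate, with glycerol a particular concern.

3. Read flavin reporters at 450/495 nm and subtract the fluorescence/OD of reporter-free cells. Native fluorescence can obscure the weak iLOV signal.

4. Plot the log of this corrected ratio over the period when ln(OD) is linear. Only during balanced growth should steady output give a flat line.

5. Count a decline against the promoter only if YFP shares it. Otherwise you may discard a good part because of its reporter.

6. Adopt iLOV where it follows YFP. Check oxygen-limited runs against mRNA, because agreement in air does not establish accuracy without it.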